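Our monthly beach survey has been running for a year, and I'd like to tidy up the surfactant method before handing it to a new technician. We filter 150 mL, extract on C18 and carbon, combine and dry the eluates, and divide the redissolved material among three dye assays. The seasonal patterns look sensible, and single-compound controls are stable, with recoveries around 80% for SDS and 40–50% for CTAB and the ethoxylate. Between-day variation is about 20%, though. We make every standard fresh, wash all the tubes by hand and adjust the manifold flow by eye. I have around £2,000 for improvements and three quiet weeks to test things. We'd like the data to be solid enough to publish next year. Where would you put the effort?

I'd first stop combining the eluates. C18 mainly recovers anionics and carbon mainly cationics, with nonionics on both. Pooled, anionics mask cationics and cationics inflate cobalt thiocyanate readings of nonionics, which single-compound controls cannot reveal. Load the C18 flow-through onto carbon, then elute, dry and redissolve separately. Run all three assays on each extract, with its own blank, then add the amounts and divide by sample volume.

The split is partial and may vary with your conditions, so spend week one comparing pooled and separate extracts. Run each compound alone and all three together in seawater at realistic ratios, spiking before filtration, before extraction and after redissolving. If the separate extracts still misbehave, use ion exchange in methanol before assaying. Check how much your first year's data are affected, especially cationic nondetects, but don't apply a fixed correction.

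Use week two on the low recoveries and scatter. CTAB sticks to glass, filters and residual silanols, so try polypropylene for aqueous steps, a methanol rinse of the bottle and acidified methanol elution. For the ethoxylate, try backflushing the carbon with 80:20 dichloromethane and methanol. Recheck the class split after changing solvents. Analyse a second elution to see what stays behind. Dry at 35 to 40 °C and redissolve in a little methanol before adding water, matching the standards. Assaying aliquots of one extract on several days will show whether the 20% comes from the colorimetry or the preparation.

For routine work, replace fresh weighings with 1 g/L methanolic stocks, aliquoted, refrigerated and checked monthly. Use disposable glass tubes for solvent extractions, keep other glassware away from detergent, time the loading at about 5 mL/min, and fix shaking and reading times.

I'd allow roughly £700 for cartridges and any resins, £400 for tubes and standards, £400 for a solvent dispenser and manifold valves, and £500 towards outside LC-MS analysis of a few split samples. A multichannel pump is only worthwhile if flow proves important.

In week three, have the technician or a colleague follow the written method on three days, with blanks, duplicates and mixed spikes, aiming for 10 to 15% variation. Estimate detection limits from at least seven low spikes. Then overlap the old and new methods for two or three surveys, and publish results as dye-active substances in reference compound equivalents, with your recoveries.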